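Dear colleague,

A thin coat of agarose can make a living microbe look idle. When ocean cells are embedded before their new proteins are labelled with dye, the background brightens, possibly because the gel holds dye. Dim cells then go uncounted.

RNA researchers have their own version. They use nitrocellulose to catch RNA crosslinked to protein, but some brands also keep RNA that was never crosslinked. Nobody knows why, and it takes an uncrosslinked sample to reveal it. The mechanisms may differ, but in both cases a support contributes to the reading. That brings me to your plan.

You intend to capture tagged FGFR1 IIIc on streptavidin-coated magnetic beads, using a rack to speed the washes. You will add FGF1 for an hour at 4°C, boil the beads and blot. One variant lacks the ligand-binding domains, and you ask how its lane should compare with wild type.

Ideally it would be blank. But you are harvesting a whole surface, and surfaces can gather dissolved molecules indiscriminately. Your beads stand where the membrane does, and FGF1 where the unlinked RNA does. If it sticks, your deletion will show a band, and you might infer a second binding site.

For magnetic beads this is only a suspicion, but FGF1 can bind strongly to streptavidin-agarose. On that resin one starts with FGF2, more basic though it is, and I would do so here. Use 5 µg per sample, washing with lysis buffer containing 0.3% Nonidet P-40 and then PBS. Put FGF2 on empty magnetic beads alongside, and trust the comparison only if that lane is much fainter than wild type.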